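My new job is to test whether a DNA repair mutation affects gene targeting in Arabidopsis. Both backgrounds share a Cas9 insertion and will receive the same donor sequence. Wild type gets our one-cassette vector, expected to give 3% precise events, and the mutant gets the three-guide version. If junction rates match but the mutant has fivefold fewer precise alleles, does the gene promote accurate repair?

One group is being pushed harder, and extra processing can spoil a product. When enzymes build the peptide lactazole, exhaustive dehydration before ring closure removes one water too many, probably because slow sites get time to react.

My near misses would be junction-positive plants lacking a precise allele. Extra guides at an efficient locus can produce this very pattern without increasing cutting, so I could credit the gene with a vector effect.

I'll give both backgrounds the single cassette and score full-length alleles using primers outside both arms. Labs disagree about the cassette penalty, so I'll also check both vectors in wild type before interpreting any three-guide result.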